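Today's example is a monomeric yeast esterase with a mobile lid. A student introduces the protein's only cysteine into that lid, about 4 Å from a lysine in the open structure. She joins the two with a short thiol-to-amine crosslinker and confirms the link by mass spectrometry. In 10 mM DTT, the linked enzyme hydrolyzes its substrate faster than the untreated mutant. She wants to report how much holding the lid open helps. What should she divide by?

She should divide by the untreated mutant's rate. That short distance would matter if both partners were cysteines, because such a pair can form a disulfide that may persist in routine DTT and lock the control too. But look at the partners here. One is a lysine, and this monomer has no second cysteine, so no internal disulfide can fasten the lid. Her ordinary reducing buffer is sufficient. She matches enzyme concentrations, measures replicate initial rates, and reports the linked-to-untreated ratio with its uncertainty.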